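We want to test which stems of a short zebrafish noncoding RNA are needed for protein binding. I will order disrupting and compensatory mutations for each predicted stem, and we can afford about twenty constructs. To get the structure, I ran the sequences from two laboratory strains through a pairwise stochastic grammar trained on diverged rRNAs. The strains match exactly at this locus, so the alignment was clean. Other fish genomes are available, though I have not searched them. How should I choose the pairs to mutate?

Redo the prediction before ordering anything. With identical inputs, a grammar like yours can call too many pairs. It seems to learn that conserved positions tend to pair, and your strains are conserved in loops as well as stems. Compared with folding one sequence, expect no additional real pairs and a drop of perhaps five to ten points in the percentage of calls that are right. Every false stem you pursue wastes constructs.

1. Search the other fish genomes for a homolog at about 55–80% identity, and fold your RNA with it. This is the biggest improvement available, potentially around twenty points in both completeness and reliability over folding alone. The gain in pairs recovered largely vanishes above 90% identity or below 25%.

2. If you find only exact matches, use the parent single-sequence grammar. Keep your present prediction as a control. Nearly identical partners may also add false pairs, although that is an extrapolation.

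3. Check your software, since support for this effect is limited to short RNAs and may not extend to every model. Train both grammars on the same structures. Fold known RNAs alone, against themselves and against diverged homologs, scoring just the target each time.

4. Record sensitivity as correct/reference pairs and positive predictive value (PPV) as correct/predicted pairs. If self-comparison increases sensitivity/PPV without moving sensitivity, it is overcalling. If sensitivity collapses, inspect the implementation. Group the homolog results by identity to confirm that your chosen fish lies in a useful range.

5. Inspect the emissions by calculating P(base pair unchanged) / [P(first unpaired base unchanged) × P(second unpaired base unchanged)]. A result exceeding one points to a reward for pairing unchanged bases, although transition probabilities also contribute.

6. Design your constructs from the revised structure, starting with stems supported by compensatory differences in the homolog. Give the lowest priority to stems seen only in the two-strain run.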